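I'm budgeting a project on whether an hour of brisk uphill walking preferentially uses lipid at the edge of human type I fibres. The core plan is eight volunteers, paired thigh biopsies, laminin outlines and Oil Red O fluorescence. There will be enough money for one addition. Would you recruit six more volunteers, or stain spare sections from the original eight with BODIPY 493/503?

Ask which kind of error each purchase reduces. Extra people average out variation between individuals. They do nothing about a measuring tool that treats the two areas you're comparing differently, because that distortion comes along with every new specimen.

Your stain is suspect on exactly this count. Oil Red O places more of the signal at the fibre's edge than BODIPY does, possibly because background obscures droplets and nearby membranes take up dye. It therefore leans towards your hypothesis, and fourteen volunteers might simply give you a smaller P value for a false conclusion.

Spend the money on the second dye. Depletion that looks confined to the edge with Oil Red O can extend through the fibre with BODIPY, however consistent the participants are. Keep each before-and-after pair on one slide, stain for 20 minutes in the dark, and photograph at least 13 type I fibres per biopsy within about a day. Hold thresholds constant. Claim preferential use only if the BODIPY data show the edge falling more than the centre in a direct test of that difference.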